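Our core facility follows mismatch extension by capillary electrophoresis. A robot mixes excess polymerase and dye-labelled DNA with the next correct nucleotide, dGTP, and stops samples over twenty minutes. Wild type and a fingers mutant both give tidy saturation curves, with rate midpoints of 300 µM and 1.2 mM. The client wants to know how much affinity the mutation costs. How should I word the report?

Reporting a fourfold loss of affinity could describe a binding defect that does not exist. Electrophoresis counts product, and even for slow reactions the rate midpoint can overshoot net Kd by up to about an order of magnitude. Weak binding of a second, activating nucleotide is one explanation, and the mutation might alter that instead. This behaviour has not been shown to be general, so test both proteins.

Give each a fingers fluorophore that leaves activity and fidelity intact. Titrate dGTP from about 1 µM with excess dideoxy-terminated DNA, correcting for dilution and inner-filter absorption. At constant free magnesium, fit stopped-flow rates to kobs = kclose[dGTP]/(Kground + [dGTP]) + kopen. Verify kopen by trapping released nucleotide, and compare the titrated Kd with Kground/(1 + kclose/kopen).

Repeat with extendable primers to expose dideoxy artifacts. Fit the fluorescence and electrophoresis time courses globally, allowing nucleotide activation only if simpler models fail. The ratio of net Kd values answers the client's question. For now, write that Km rose fourfold and affinity is undetermined.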